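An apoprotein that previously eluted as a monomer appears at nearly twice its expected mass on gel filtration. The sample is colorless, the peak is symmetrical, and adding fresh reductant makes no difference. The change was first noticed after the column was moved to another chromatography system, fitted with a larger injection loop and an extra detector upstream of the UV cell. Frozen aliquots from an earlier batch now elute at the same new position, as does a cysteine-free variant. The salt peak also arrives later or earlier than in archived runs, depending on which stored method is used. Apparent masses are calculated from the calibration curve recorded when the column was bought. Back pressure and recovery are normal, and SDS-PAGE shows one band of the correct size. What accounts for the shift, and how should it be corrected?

The shift almost certainly comes from using the old calibration on a different system. The earlier batch and cysteine-free variant move together, and even the salt peak shifts with the method, so nothing suggests that the protein has dimerized.

Both the plumbing and the volume zero have changed. A larger sample volume and an upstream detector delay elution, which alone would lower the apparent mass. A higher mass therefore points to where the method marks injection, or to less tubing volume overall than on the old system. On a 24 mL column, an offset of roughly 1 to 1.5 mL can double the apparent mass.

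Choose one method, check that zero coincides with the loop switching inline, and recalibrate with the same loop, buffer and flow rate used for samples. For that column size, inject about 100 µL at 0.5 mL/min. Run four or five standards, blue dextran for the void volume, and acetone or salt for the total liquid volume, then plot partition coefficient against log mass. For a quick check, run one standard near the monomer mass, which should look similarly oversized on the old curve.

If the protein still runs large against fresh standards, use SEC-MALS to measure its mass independently of shape. Label the new curve with the system, loop and method, and repeat it whenever they change.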